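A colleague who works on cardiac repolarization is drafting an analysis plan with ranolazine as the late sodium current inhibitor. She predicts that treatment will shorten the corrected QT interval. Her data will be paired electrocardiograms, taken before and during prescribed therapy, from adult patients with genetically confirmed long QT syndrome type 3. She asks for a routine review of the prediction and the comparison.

The prediction is sound. Expecting ranolazine to hasten repolarization goes wrong in isolated adult mouse ventricular myocytes, where 30 µM prolongs the action potential even as it inhibits late sodium current. Someone seeking shortening in that preparation should choose eleclazine.

Her recordings, however, will come from people with long QT syndrome type 3. Human repolarizing currents differ from those of mice, and ranolazine shortens the corrected QT interval in this patient group. That clinical response stands whatever explains the mouse effect, so she has no need to substitute a drug or reverse her hypothesis.

The ordinary measurement standards are enough. She should use the same lead, the same definition of the end of the T wave and the same heart rate correction for each pair of tracings. Readers should be blind to treatment, and changes in other medicines that affect QT should be noted. She can then report the mean within-patient change with its confidence interval. The analysis should proceed as proposed.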